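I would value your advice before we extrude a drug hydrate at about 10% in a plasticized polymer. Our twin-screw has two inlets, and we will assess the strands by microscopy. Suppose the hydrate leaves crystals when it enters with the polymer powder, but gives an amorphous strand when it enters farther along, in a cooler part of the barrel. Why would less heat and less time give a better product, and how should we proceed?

That pattern has a precedent. Slurry-made carbamazepine dihydrate at 10% becomes amorphous in about a minute at 60 °C when worked intensively into molten Soluplus and vitamin E succinate on an 18 mm extruder. The anhydrous form leaves some crystals even at 140 °C. That joint feeding loses this advantage is known from practice, without a matched comparison.

The cause is unsettled. Departing water may leave the drug briefly disordered, so that a ready melt takes it up, whereas in a powder blend it recrystallizes before the polymer flows. Alternatively, the hydrate may yield finer particles that dissolve faster, in which case milled anhydrous drug might serve too.

For your compound, I would proceed as follows.

1. Fully melt the polymer and plasticizer before the second inlet. Having a melt ready for the drug is the priority.
2. Cool that inlet, the later zones and the die as far as torque allows. In the carbamazepine system, going from 140 °C to 60 °C multiplies torque by about seven. If your polymer is too stiff and cannot be plasticized further, run hot, provided the drug withstands it.
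3. Put a 90° kneading element immediately after the inlet, beside a large-pitch conveying element, since mild mixing lets crystals through.
4. Run hydrate at the second inlet, anhydrous drug at the second inlet, and preblended hydrate at the first. Match dry loading and machine settings.
5. Examine each under polarized light and assay degradation, as the preblend sees more heat.
6. If none is free of crystals, cut the loading or intensify the kneading and compare again. If either control is clean on both tests, choose it.

A win for the late-fed hydrate alone would not tell you which explanation is right, but it is enough to choose a process. In that event, adopt it and move on to residual water, dissolution and storage testing.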